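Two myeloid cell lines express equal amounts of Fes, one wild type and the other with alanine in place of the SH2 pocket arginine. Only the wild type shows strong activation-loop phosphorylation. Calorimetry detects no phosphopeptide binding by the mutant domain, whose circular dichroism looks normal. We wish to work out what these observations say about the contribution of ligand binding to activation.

Activity can depend on both ligand occupancy and the SH2-kinase contact. Mutation may change either without unfolding anything, so one activity measurement leaves two unknowns.

Remove ligand, and occupancy is zero for both proteins. Under matched conditions, remaining differences must come from the substitution itself.

Amide chemical shifts report local surroundings. Therefore, record ligand-free ¹H-¹⁵N HSQC spectra of both domains, compute Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue, and map outliers onto the active structure. An unchanged interface favours lost occupancy. A shifted interface leaves both unknowns unresolved, since shifts alone cannot establish weaker contact.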